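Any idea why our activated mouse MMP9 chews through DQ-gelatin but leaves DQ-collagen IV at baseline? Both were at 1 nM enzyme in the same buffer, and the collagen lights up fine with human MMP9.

Most likely it is the pairing of enzyme and substrate. DQ-collagen IV is human collagen, and at 1 nM, mouse MMP9 can leave it at baseline while human MMP9 digests it well. Your controls fit this, since the enzyme is active and the collagen is cleavable. Use DQ-gelatin or a fluorogenic peptide for routine mouse assays, species comparisons and inhibitor testing.

The enzymes are only about 75% identical, but it is unclear whether mouse MMP9 is poor on human collagen IV specifically or on collagen IV generally. If you need this substrate, check three things.

1. The mouse preparation may contain less active enzyme. Compare initial rates of both on DQ-gelatin, or titrate them with TIMP1, then repeat the collagen assay at matched activity.
2. The constructs may differ. Check whether both are full length, since the fibronectin repeats in particular help bind collagen. More enzyme may or may not help, so try 1, 5, 20 and 50 nM mouse enzyme at 37°C, reading for several hours and again overnight against a substrate blank.
3. The human preparation may contain another protease, such as the trypsin or MMP3 used to activate it. Run an activator-only control or use an MMP9-selective blocking antibody.

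I would do the first two on one plate. If collagen stays flat at matched activity and higher doses, treat it as unsuitable for this enzyme. If collagen IV cleavage is itself the question, digest unlabeled mouse and human collagen IV with both enzymes and look for fragments by SDS-PAGE, since heavy labeling can alter cleavage.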